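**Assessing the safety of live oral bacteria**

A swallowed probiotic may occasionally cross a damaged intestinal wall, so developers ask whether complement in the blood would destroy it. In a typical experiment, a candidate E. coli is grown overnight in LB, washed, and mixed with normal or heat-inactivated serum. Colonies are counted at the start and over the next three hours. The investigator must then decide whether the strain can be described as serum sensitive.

That decision requires a second culture, because a strain killed after growth in LB can multiply in serum after growth in minimal medium. Grow each strain in both LB and M9 with 0.4% glucose, omitting yeast extract, casamino acids and added iron. Wash and assay immediately. Divide final counts by starting counts, and judge safety on the higher ratio; values above one mean replication. Limited mouse evidence suggests that gut-grown cells resemble minimal-medium cultures. Where possible, confirm this with uncultured bacteria washed from fresh feces of mice carrying only your strain.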